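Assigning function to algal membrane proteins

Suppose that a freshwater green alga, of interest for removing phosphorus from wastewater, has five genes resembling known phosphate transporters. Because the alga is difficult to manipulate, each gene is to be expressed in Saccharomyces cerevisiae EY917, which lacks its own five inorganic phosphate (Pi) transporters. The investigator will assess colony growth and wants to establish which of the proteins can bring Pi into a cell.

The conventional test offers Pi as the sole phosphorus source and omits glycerol-3-phosphate (G3P), which bypasses the selection. Rescue on such plates is informative, but failure is not enough to call a protein inactive. The eucalyptus protein EgPT8 fails on Pi alone yet outgrows the empty vector when 1 mM G3P is added. In liquid containing both sources, it also speeds log-phase growth and raises cell phosphorus. G3P may provide enough basal growth for weak Pi transport to show, or the protein may improve G3P uptake or use. The plate contrast has been seen only by eye and for that single protein, so whether algal proteins share it must be tested.

Prepare plates at pH 5.8 with Pi alone, Pi plus 1 mM G3P, and G3P alone. Grow transformants in selective medium with 1 mM G3P to an OD600 of 1. Starve them for 4 hours in phosphate-free medium, adjust to an OD600 of 0.5, and spot tenfold dilutions. Every plate must carry the empty vector and a known transporter. Incubate at 28°C and compare at three and six days. The preparation is sound if the known transporter grows on Pi alone and the vector does not.

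Confirm an advantage in liquid with 1 mM of each source. Follow growth for about 28 hours, and measure total phosphorus in washed cells collected at an OD600 of 1. Both assays should separate the two controls. Neither identifies which source supplied the phosphorus, and liquid rankings may differ from those on plates.

Accept rescue on Pi alone in the usual way. For the remaining proteins, an advantage that requires Pi or rises with it indicates a possible weak transporter, to be confirmed by tracer uptake. An equal advantage on G3P alone is a growth effect of unresolved substrate. Report no detectable activity only when the controls work and neither series shows an advantage.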